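A tagged fragment of the yeast prion protein Sup35 is meant to let one follow its aggregates. Yet I read that it can erase the size difference between mutant and normal aggregates, possibly by attracting chaperones that help break them up. Evidently a tracer shared by two genotypes needn't affect them equally.

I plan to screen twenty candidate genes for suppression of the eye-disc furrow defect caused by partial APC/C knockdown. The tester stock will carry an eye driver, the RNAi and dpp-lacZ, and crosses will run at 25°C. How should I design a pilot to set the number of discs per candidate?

Sample size depends on the baseline defect, and mine would be measured with a passenger that weakened tissue might not tolerate. The reporter is my tagged fragment and the knockdown my mutant, but the error runs the other way. I could size the whole screen around restoring initiation, then collect suppressors of a reporter interaction.

Although harmless in controls, dpp-lacZ can turn poor furrow progression in this knockdown into failure to form a furrow. My pilot therefore needs four sibling genotypes, all with the driver: no addition, reporter, RNAi, and both. I'll record the fraction with a furrow and the Elav-positive share of the eye field. If the reporter changes the knockdown's effect, it leaves the tester stock, and I'll calculate replicates from the reporter-free mean and variance.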